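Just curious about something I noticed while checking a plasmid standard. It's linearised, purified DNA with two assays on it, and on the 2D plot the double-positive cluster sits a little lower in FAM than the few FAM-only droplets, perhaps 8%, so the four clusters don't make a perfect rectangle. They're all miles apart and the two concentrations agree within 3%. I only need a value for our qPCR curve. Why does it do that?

That's normal, and it's most likely competition between the two reactions. In a FAM-only droplet, one assay has all the polymerase and nucleotides to itself. In a double-positive droplet it shares them, so slightly less FAM probe has been cleaved by the last cycle. Slightly imperfect colour compensation can also skew the rectangle.

Neither affects your value, because the concentration comes from how many droplets are positive, and an 8% dip moves none across the threshold. Having only a few single positives is also expected with both targets on one molecule.

Use the mean of the two concentrations, or just the one for the assay you'll run in qPCR, and multiply back through the reaction and sample dilutions. For the curve, dilute that same linearised stock in low-bind tubes with some carrier, so the lowest standards aren't lost to the plastic.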